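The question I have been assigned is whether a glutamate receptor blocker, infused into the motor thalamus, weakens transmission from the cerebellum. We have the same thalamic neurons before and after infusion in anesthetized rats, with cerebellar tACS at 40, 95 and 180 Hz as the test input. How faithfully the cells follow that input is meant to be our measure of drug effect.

I could get this effect backwards. A cell firing equally at two opposite phases, quite plausible at 95 Hz, has an ordinary phase-locking value near zero. If the blocker removes one peak, that value rises.

So I need histograms and two numbers per frequency, before and after infusion: |mean(exp(iθ))| and |mean(exp(2iθ))|, for spike phases θ. Doubling prevents the cancellation. Whichever is bigger decides whether a cell follows, against a conservative 4.2/√N, with spike counts N matched between conditions. I'll compare both numbers before attributing any weakening to the drug.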